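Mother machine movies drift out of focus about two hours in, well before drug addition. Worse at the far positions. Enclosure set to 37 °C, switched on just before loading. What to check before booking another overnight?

Thermal drift is the best bet. The enclosure air reaches 37 °C quickly, but the stage, holder and objective keep expanding for hours. Preheat for at least three to four hours, ideally overnight, then let the mounted chip settle under flow for 30 to 60 minutes before saving positions.

Check these in order:

1. Test the warm-up by imaging a spare chip at near and far positions for three hours on the preheated microscope. If drift disappears or levels off, you have your answer.
2. Confirm that hardware autofocus stays locked at every position, with individual offsets. A tilted chip can push distant positions out of range, so level it and slow long moves.
3. Make sure the chip is clamped flat and the tubing is taped to the stage with slack for full travel. Tugging gives jumps, whereas heating gives smooth drift.
4. If you use oil, look for thinning or bubbles at the far positions. Spread it along the whole route, preferably using oil specified for 37 °C.

Your existing movies may help, since logged Z corrections that gradually flatten are typical of warming. If some drift remains, cluster the positions and add periodic software autofocus on the channel edges in phase contrast. Ask the previous user to leave the heater on, so that warming up doesn't consume your booking.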